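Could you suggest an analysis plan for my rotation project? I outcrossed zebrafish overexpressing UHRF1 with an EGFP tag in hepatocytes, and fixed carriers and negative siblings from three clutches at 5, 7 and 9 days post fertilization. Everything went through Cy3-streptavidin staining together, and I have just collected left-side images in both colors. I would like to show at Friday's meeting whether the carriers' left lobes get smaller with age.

UHRF1-overexpressing livers lose streptavidin staining between days 5 and 7 while siblings keep it, so red outlines would exaggerate shrinkage.

Start with your day 5 carriers. Outline each lobe independently in both colors and calculate exp(mean ln(EGFP area / Cy3 area)). If its confidence interval hugs one and the ratios show no size trend, measure carriers by EGFP and siblings by Cy3 at all three ages. If not, turn to histology.

Keep the unstained carriers, reporting their staining loss separately. Confirm a few day 9 outlines anatomically, since EGFP can miss tissue too.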